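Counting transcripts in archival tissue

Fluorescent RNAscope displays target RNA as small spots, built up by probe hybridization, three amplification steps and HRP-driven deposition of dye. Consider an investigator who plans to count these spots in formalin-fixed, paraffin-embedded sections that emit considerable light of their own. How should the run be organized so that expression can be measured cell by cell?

Light and alkaline peroxide reduce autofluorescence, but their position in the protocol matters. Pretreatment seems the natural place, since no probes or dyes are yet present. Staining is nevertheless poorer when bleaching precedes hybridization, an observation that remains anecdotal and unexplained. Bleaching after detection can destroy the fluorophores.

The treatment is therefore inserted between the third amplifier, AMP3, and the first HRP reagent. After a PBS rinse, slides lie for 30 minutes on a white lightbox in a clear dish of PBS with 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Detection resumes after thorough washing in sterile deionized water and wash buffer.

In automated Multiplex Fluorescent v2 staining of 5 μm human kidney tumor sections, the resulting spots can be counted by software. Success elsewhere cannot be taken for granted. To assess a new tissue, compare adjacent bleached and unbleached sections under identical settings, subtracting negative control (dapB) from positive control (POLR2A) counts.

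Where background obscures the spots, bleach after AMP3 for a period that lowers it while preserving the corrected count and a clean negative control.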